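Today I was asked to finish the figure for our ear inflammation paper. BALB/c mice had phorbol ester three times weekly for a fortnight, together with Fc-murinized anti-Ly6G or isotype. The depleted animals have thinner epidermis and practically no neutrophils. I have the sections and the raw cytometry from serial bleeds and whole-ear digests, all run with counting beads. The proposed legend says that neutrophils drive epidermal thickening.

Before I accept that legend, I should ask whether the groups differ in anything besides neutrophils. Even flawless depletion with this reagent can come with extra monocytes in the circulation and the inflamed ear. Support for that is modest, and I know of no proof that it changes thickness, but our files can show whether it happened here.

I'll regate live CD45+ CD11b+ events, ignoring the antibody-blocked Ly6G channel. For monocytes I'll take CD115-positive blood cells and Ly6C-high ear cells. For neutrophils I'll take the remaining Ly6C-intermediate, Siglec-F-negative cells. Frequencies would rise merely because the denominator shrank, so I'll work out cells per microliter and per ear, then ratios to isotype with confidence intervals.

If monocytes sit convincingly at control levels, the legend stays. If they are up, we owe the paper another cohort, probably using rat 1A8 and its own control. That antibody is less effective, so I must see substantial loss of ear neutrophils as well as unchanged monocytes. Thinner epidermis there too would back our claim. Otherwise, deeper depletion and monocytosis both remain possible explanations.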